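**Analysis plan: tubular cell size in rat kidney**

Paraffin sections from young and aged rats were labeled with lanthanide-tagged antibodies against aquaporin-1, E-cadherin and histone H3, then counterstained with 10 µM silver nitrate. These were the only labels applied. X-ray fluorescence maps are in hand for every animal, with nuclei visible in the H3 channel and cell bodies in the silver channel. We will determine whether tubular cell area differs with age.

Segmenting from a nuclear channel and a silver outline is the straightforward approach, but it can fail when silver follows an iridium DNA intercalator, because flakes of both metals corrupt both images. Here, nuclei were labeled through histone H3 and the sections received no iridium, so that incompatibility does not apply. We will therefore use the silver outline as intended. After routine image inspection, we will seed cells from H3, delineate them with silver and E-cadherin, and compare mean tubular cell area between ages, treating each rat as one replicate.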